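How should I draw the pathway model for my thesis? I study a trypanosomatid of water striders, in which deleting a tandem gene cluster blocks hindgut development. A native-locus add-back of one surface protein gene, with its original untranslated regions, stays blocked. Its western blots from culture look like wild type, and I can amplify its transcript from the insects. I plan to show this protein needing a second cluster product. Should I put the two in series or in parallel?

Neither diagram is supported yet, because your add-back may lack the protein inside the insect despite normal culture blots and gut RNA. Immunostain gut-derived cells beside wild type and an intact whole-cluster add-back, using gut-derived deletion cells for background. Sample when the protein normally appears, ideally before the block, and compare stages matched by shape. Draw a second requirement only if the whole cluster rescues and your line shows comparable, correctly located protein. Blank cells at the expressing stage point to the construct. If that stage is never reached, the absence could cause the block or result from it. Until then, label sufficiency as unresolved.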